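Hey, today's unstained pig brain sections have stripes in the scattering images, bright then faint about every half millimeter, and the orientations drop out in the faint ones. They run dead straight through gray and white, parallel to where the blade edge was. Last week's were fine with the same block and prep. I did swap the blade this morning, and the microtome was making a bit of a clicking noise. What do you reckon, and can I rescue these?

That sounds like thick and thin cutting from a loose or badly seated blade. The clicking and straight bands parallel to the edge both fit, and the thin bands probably scatter too little to give orientations.

Lock the handwheel, remove the blade, clean any debris from the seat and pressure plate, and reclamp it evenly. Check the holder base and block clamp too, and make sure the clearance angle is at last week's setting, typically around 3 to 5°. Then cut a few sections slowly and look for bands under glancing light. If it still clicks, try another blade, and have the holder checked for play if that fails.

Recutting is the best fix, since you can't undo uneven thickness. If these particular levels matter, rescan with a longer exposure for the faint bands, average 8 to 16 frames, and bin 2 × 2 if needed. Use a shorter exposure for any bright bands that saturate. Normalizing the brightness will hide the stripes but won't restore missing peaks.

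Trust recovered directions where they continue smoothly into the neighboring bands, mask the rest, and leave these sections out of intensity or spread comparisons. Test the reseated blade on a spare block first so you don't lose more brain.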